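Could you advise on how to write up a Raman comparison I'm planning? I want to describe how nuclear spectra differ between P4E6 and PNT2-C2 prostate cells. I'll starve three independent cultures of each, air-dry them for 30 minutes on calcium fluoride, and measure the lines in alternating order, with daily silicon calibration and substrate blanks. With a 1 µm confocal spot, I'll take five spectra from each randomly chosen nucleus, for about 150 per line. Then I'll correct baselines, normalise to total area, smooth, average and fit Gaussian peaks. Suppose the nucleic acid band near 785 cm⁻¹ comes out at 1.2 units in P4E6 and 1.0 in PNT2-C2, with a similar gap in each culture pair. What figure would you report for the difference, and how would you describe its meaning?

Let's follow the nucleic acid from the cell to the number. We start with starved cells, so that is the state we are describing. When we dry them, water leaves, but DNA and RNA stay essentially where they were. Their packing and conformation change, which can alter the region around 785 cm⁻¹. To create our gap, though, drying would have to affect that band about a fifth more in one line than in the other. With identical handling and alternating measurements, that is a less likely explanation than a real difference, and we are describing dried cells anyway.

Next we collect light from the spot. The band contains pyrimidine ring and backbone vibrations, with contributions from both DNA and RNA, and in a flattened cell we also sample a little overlying cytoplasm. Five positions per nucleus reduce the influence of any one nucleolus. The thin cytoplasmic layer is unlikely to dominate, but we cannot assign the signal to DNA alone.

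Then we divide by total area. This largely removes differences in thickness, focus and laser power, and it also discards the absolute amount. An unchanged nucleic acid signal with about 17% less total signal would give the same result. That is biologically possible, so it shapes our wording, but the normalised spectra still differ. Identical smoothing and fitting should preserve a gap of this size.

So we report a ratio of 1.2, or 20% higher in P4E6, with uncertainty taken from the three culture pairs. We could write: “In starved, air-dried cells, the area-normalised nuclear band near 785 cm⁻¹ was about 20% higher in P4E6 than in PNT2-C2, with a similar difference in all three culture pairs.” That indicates a larger nucleic acid contribution relative to the total Raman signal, without implying 20% more DNA per nucleus.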